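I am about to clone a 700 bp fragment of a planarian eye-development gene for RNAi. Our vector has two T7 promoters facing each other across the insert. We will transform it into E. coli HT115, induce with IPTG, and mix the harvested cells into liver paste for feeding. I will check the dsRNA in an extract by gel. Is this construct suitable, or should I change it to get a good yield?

Keep your vector. Facing promoters cost considerable yield when dsRNA is transcribed in vitro, where outward-facing promoters with separate target copies are worth building. Your RNA will be made inside E. coli, however, and at 700 bp that penalty does not apply. In cells, the usual layout tends to do somewhat better for targets of about 400 bp and longer, though the evidence is limited. Clone one copy, verify the insert, and induce as usual. Confirm a band of the expected size in your extract, then prepare the food.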